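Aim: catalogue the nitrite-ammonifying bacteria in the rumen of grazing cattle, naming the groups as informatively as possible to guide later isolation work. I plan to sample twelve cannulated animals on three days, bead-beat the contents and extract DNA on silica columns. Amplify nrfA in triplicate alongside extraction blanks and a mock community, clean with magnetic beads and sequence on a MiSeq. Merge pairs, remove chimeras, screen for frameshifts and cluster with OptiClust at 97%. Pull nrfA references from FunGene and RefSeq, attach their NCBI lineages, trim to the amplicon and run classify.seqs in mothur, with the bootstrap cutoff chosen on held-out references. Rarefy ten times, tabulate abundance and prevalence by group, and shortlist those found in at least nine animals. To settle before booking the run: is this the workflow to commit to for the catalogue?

Since the names will steer isolation work, I am tracing how a read acquires one. The earlier steps raise little concern. Bead-beating addresses tough cells, blanks and the mock community expose contamination and processing errors, and frameshift screening suits a coding gene. Primers will miss some variants, but that limits completeness without invalidating what is found. Clustering at 97% is also workable, provided the clusters are understood as sequence groups.

The classifier is where I hesitate. The approach behind classify.seqs was built for 16S rRNA, which is densely referenced and mostly inherited vertically, so similar sequences usually mean related organisms. Those properties are much weaker for nrfA. The gene has moved between lineages, some genomes carry divergent copies, and a single gene clade can include distantly related hosts. Attaching NCBI lineages therefore imposes an organismal hierarchy that the sequences only partly follow. Rumen organisms are also unevenly represented, so many reads may have no close reference.

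Would tuning the bootstrap cutoff rescue this? It should reduce errors among sequences resembling the references, but held-out sequences often retain close relatives in the training set, which flatters performance on unfamiliar rumen variants. A strict cutoff would leave many distinct groups labelled only as unclassified bacteria, while a loose one could confidently name the wrong host. Pooling by those labels could then put a mixture of unrelated organisms over the nine-animal threshold and suggest the wrong culture conditions.

I would book the run and keep the laboratory workflow, but change the naming step. I would place translated cluster representatives on an NrfA protein tree that includes rumen isolates and metagenome-assembled genomes, then report each cluster by gene clade, nearest cultured relative and percent identity. A host taxon would be attached only where close references agree, and prevalence would be counted per cluster. I am fairly confident this lowers the risk of vague or misleading names, although even a close match remains a lead for isolation to confirm.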